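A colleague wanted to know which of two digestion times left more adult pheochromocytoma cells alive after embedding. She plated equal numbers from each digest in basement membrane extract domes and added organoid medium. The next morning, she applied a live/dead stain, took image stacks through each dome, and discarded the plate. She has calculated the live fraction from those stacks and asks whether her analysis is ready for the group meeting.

Her dome images are suitable for this question. Imaging only the matrix becomes misleading in longer pheochromocytoma cultures, where cells start leaving at around one week, organoids can appear outside at around two, and the interior later contracts into a dense cluster that resembles an organoid. Her experiment ended the morning after plating, well before those changes, so the cells she wanted to assess were still where she had embedded them. She should divide live cells by total cells in each stack, compare the digests across replicate wells, and present the analysis as planned.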